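Silence from an assay can mean that only an incidental requirement went unmet. I've been reading about enzyme domains that activate amino acids. Their standard isotope-exchange test relies on the reaction reversing, and a functional domain can give nothing, probably because it runs almost solely forwards. Capturing the forward product with hydroxylamine can uncover it.

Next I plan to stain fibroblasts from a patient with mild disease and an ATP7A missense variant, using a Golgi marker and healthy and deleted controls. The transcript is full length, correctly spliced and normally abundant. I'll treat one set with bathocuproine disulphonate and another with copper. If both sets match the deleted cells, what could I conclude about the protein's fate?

I would be arguing from a blank, using a method that needs more than the molecule's existence. Such methods lump atypical positives together with true negatives. The enzyme must run backwards to register, and endogenous ATP7A must pile up in the trans-Golgi network. Spread through the cell, a normal amount can be practically invisible. Writing "misfolded and degraded" could therefore bury a trafficking mutant.

From the images alone, I could only write "unresolved". With normal RNA, failed Golgi localisation is the better first guess, although few lines underpin that ranking. My counterpart to the forward assay is a Western blot of patient, healthy and deleted cells together. A normal band would establish that the protein is there but unconcentrated. A reduced one would suggest instability, which I'd test by looking for more protein at 30 °C than at 37 °C.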